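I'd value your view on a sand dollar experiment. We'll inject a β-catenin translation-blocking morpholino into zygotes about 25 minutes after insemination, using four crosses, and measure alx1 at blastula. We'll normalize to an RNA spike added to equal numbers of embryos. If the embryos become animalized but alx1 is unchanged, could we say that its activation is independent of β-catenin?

Shifting reference genes would ordinarily worry me, but your spike avoids them. The weakness lies in inferring independence from an incomplete removal, because some outcomes need only a sliver of normal activity. Platelets keep their shape after losing much of their pulling force, probably because shape demands little of their motor protein.

Any β-catenin made before your injection remains available, and might suffice for alx1 while other tissues fail. You would then overlook a real requirement.

That happens in Paracentrotus lividus, where 20 minutes of translation activates β-catenin-dependent skeletogenic genes to roughly control qPCR levels, even in animalized embryos. Sand dollar timing may differ, so treat your supposed result as inconclusive. Split each female's eggs, inject one group before fertilization and another at 25 minutes, and compare both with controls. Loss of alx1 in the first group alone would reveal the dependence.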